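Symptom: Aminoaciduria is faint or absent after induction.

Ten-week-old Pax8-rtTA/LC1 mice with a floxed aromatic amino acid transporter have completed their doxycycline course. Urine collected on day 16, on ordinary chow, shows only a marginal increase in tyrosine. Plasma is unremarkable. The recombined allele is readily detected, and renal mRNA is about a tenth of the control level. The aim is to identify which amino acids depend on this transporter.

Most people first raise the doxycycline dose. However, the transcript result shows that induction worked, and extra drug cannot clear existing protein.

Likely causes: Surviving tubular cells may retain over half their cortical transporter at this stage. Ordinary chow may also demand too little of the remaining capacity.

Check: Dissect cortex from medulla and blot each membrane fraction, since whole-kidney lysate can disguise slow cortical loss. Subtract the normalized knockout-to-control ratio from one, aiming for roughly 0.9. Co-stain with B0AT1 to locate residual protein in proximal tubules.

Remedy: Repeat with urine collection on days 35–36. Supply all mice with 2 mg/mL doxycycline in 2% sucrose on days 0–10 and again on days 28–30. Introduce isocaloric 18% and 40% casein diets by day 28, matching induction age. Habituate to cages on days 32–34, with food available for 16 hours from lights-off. Assay all urinary amino acids and recheck cortical protein afterward.

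If protein persists: Collect later. This timing has narrow support, so confirm it with pilot kidneys at two, four and five weeks.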